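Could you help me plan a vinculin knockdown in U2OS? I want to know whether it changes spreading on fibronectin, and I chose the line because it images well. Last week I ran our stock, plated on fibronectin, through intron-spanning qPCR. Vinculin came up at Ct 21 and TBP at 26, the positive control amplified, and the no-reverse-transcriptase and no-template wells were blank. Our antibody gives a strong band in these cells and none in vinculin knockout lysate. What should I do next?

An siRNA can remove only a transcript that is present, and relative qPCR hides scarcity by setting every control to one. That causes trouble when a line is chosen from habit or a published knockdown and its starting level is unknown. In that position, you would consult control samples from unrelated RNA-seq studies and reconsider any line consistently below about one part per million.

Your measurements already settle the matter. Abundance relative to TBP is 2^−(21 − 26), or roughly 32 times that reference. The controls are clean, the protein signal is specific, and you measured your own stock under the assay conditions. Public tables would not change the decision, so go ahead in U2OS.

1. Order at least two independent vinculin siRNAs and a non-targeting control. Include a reagent-only well to see whether transfection itself affects spreading.
2. Run a small dose and time pilot, sampling at about 48 and 72 hours. Choose the lowest dose that depletes the protein well while leaving the cells healthy.
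3. Measure knockdown with your existing qPCR, normalizing to TBP and then to the non-targeting control. The usual relative calculation is appropriate with such a strong starting signal.
4. Confirm protein loss in the same batch of cells that you image. Protein can persist after its mRNA has fallen, so allow longer if necessary.
5. Replate equal numbers on fibronectin, fix at matched times and measure cell area with the sample labels hidden. Repeat with independent transfections, treating each transfection as a replicate.
6. Check that the siRNAs agree, then restore vinculin with an siRNA-resistant construct alongside an empty vector control.

If spreading changes with both siRNAs and recovers on rescue, you can reasonably attribute the change to loss of vinculin.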